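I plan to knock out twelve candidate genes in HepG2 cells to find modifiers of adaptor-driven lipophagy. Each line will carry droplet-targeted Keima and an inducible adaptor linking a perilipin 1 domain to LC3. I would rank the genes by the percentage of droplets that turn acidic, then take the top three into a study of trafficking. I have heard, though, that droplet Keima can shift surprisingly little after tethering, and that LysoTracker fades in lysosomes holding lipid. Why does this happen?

Tethering does dim LysoTracker in lipid-containing HepG2 lysosomes. The likeliest reason is that they become less acidic, which would also blunt Keima, although lower delivery or loss of cargo could contribute to a small shift. Tethering also drives triglyceride out by lysosomal exocytosis, which requires TRPML1 and SYT7. Your ranking could therefore mix trafficking genes with genes that affect acidity or export.

1. Give each line a baseline adaptor that cannot bind LC3, because the perilipin 1 domain itself increases lipid storage.
2. Image Keima, a neutral lipid stain and tagged LAMP1 in separate channels in live induced and baseline cells.
3. Orient the ratio to rise with acidity. A reasonable trial cutoff is the 99th percentile of droplet ratios in neutralized cells.
4. Count what fraction of fully LAMP1-enclosed droplets pass in each line. This matters most, since those that fail were delivered but missed. Do not require LysoTracker staining, which also depends on acidity.
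5. Clamp at pH 4.5 and recount. Free droplets acidify too, so this only tests whether the reporter can respond.
6. If many were missed, try scoring by enclosure first. A second option is (p − b)/(s − b), where p, s and b are the passing fractions of all, enclosed and free droplets in that condition before clamping. It needs accurate enclosure calls and becomes unstable as s nears b.
7. Measure export, which both counts omit. Load with 0.5 mM oleic and palmitic acid (2:1) for 12 hours, change to serum-free medium for 6 hours, and assay triglyceride in cells and medium. Stain surface LAMP1 on unpermeabilized cells with antibody at 1:50 for 20 minutes on ice. A TRPML1 or SYT7 knockout tests the route.

Rank on Keima alone only if nearly all enclosed droplets pass in every condition and export is negligible. Otherwise, choose your three genes with the enclosure and export results side by side.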